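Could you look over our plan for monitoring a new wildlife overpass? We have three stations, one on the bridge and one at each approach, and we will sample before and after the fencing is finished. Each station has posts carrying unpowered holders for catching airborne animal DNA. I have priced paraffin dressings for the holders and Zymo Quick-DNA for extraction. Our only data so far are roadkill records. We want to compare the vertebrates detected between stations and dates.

Change both purchases before the baseline. Buy dry sterile cotton gauze and DNeasy Blood & Tissue, which together may roughly double your taxa. Tackiness doesn't ensure amplifiable DNA, and switching to cotton while keeping Zymo would probably gain little. Adhesive plate seals are no alternative, as they amplify non-specifically.

1. Check the choice on your posts first, because support for it is narrow and mounting may matter. Use adjacent collectors of equal area and randomize the kits.
2. At each visit, expose more than twelve 7.5 cm squares per station on decontaminated steel rings, open to wind and falling dust. After two days, freeze them at −20°C.
3. Lyse them whole for an hour, without bead beating. Collect two 50 µL elutions, letting the first stand for five minutes.
4. Amplify with both vertebrate and human-blocked mammal assays, starting at 40 cycles. Confirm clean bands and pool triplicates.
5. Compare wild taxa per collector and accumulation curves, setting livestock and pets aside.

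Keep the workflow identical across dates. Detections are patchy, so a species missing from one visit may still be present.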